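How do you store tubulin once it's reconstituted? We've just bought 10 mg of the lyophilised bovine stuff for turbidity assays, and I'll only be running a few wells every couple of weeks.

Snap-freeze it in single-use aliquots in liquid nitrogen and keep it at −80°C, where it should last about six months.

Reconstitute on ice to 10 mg/ml in cold 80 mM PIPES pH 6.9, 2 mM MgCl2 and 0.5 mM EGTA with 1 mM fresh GTP, unless your datasheet specifies otherwise. Mix gently without foaming, and have the tubes labelled and chilled beforehand so you can freeze promptly. Keep it concentrated, because dilute tubulin stores poorly.

A 100 µl well at 3 mg/ml takes 30 µl of stock, so 100 µl aliquots give you about ten runs of three wells. If it came as several vials, leave the spares dry and desiccated at 4°C.

On the day, thaw quickly in room-temperature water, move straight to ice, and dilute into cold assay buffer with fresh GTP just before loading a plate prewarmed to 37°C. Don't refreeze leftovers. If your control curve loses its lag phase, aggregates are probably seeding assembly, and ten minutes at about 100,000 g at 4°C will clear them.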